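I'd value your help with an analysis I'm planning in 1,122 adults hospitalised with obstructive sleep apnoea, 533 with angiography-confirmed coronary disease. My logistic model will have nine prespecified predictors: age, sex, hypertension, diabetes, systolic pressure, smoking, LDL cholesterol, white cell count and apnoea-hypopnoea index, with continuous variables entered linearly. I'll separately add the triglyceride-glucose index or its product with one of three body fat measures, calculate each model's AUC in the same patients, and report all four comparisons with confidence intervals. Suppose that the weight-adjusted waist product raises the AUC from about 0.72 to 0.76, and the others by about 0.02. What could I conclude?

My first question is whether scoring the fitted patients could manufacture this gain. Apparent AUCs are trustworthy when there are many events per coefficient and little model searching. Here I have 533 cases for ten prespecified terms, over fifty each. I would expect optimism of roughly 0.01, mostly shared by the baseline and extended models. One useless extra term would add roughly 0.001, and choosing among four only slightly more. That cannot explain 0.04, and bootstrapping should confirm it.

I also wonder whether the winner is really better than the others. Its lead is only about 0.02, and separate comparisons against baseline do not test that. I would need paired intervals between the extended models. Likewise, the product's gain could come largely from the waist measure, which the baseline lacks, so I would compare it with its components before crediting the combination.

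I would conclude that the weight-adjusted waist product gives a real, modest improvement in discriminating coronary disease beyond these nine predictors, about 0.04, and the largest observed among the four. That applies to existing disease in similar hospitalised sleep apnoea patients. Predicting future events or improving clinical decisions would need separate validation.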